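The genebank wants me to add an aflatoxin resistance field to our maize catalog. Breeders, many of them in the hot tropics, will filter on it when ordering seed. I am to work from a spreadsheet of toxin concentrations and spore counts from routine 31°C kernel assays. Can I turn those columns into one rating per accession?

These numbers come from intact living kernels brought to 25% moisture, given about 350,000 spores per gram of a local toxigenic isolate, and incubated for five days. They describe resistance at 31°C. At 35°C, a resistant accession can match a susceptible landrace in toxin. That is certain only for one Tabloncillo accession with one isolate, but I cannot assume ours are exempt.

So I need two fields. I should rerun promising accessions beside a susceptible check, with three 10 g flasks each at 31°C and three at 35°C. Both ratings must rest on toxin, because sporulation can stay sparse when resistance collapses.

Why would four degrees do this? The cause is unknown. It is not simply that the fungus makes more toxin in the heat, since toxin falls slightly in autoclaved kernels. Heat might weaken the living kernel's defenses or ease fungal entry, and the test works either way.

I will label existing ratings "31°C only" and recommend for hot regions just those accessions that stay low at 35°C against a high check.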